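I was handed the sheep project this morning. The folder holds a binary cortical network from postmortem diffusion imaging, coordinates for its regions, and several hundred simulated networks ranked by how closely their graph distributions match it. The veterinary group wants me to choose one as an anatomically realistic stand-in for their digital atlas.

I can't simply take the lowest max(KS). In humans, it notices relocated short edges more than relocated long ones, yet the long ones matter more for hub placement. I'll calculate shared edges over empirical edges separately for short, middle and long connections, then judge candidates on long-edge recovery and degree rank correlation. My bands must suit a smaller brain. Since I can't assume sheep behave alike, I'll also make length-matched swaps, shortest-first and longest-first, and watch how the score and degree agreement change over about 30 runs.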